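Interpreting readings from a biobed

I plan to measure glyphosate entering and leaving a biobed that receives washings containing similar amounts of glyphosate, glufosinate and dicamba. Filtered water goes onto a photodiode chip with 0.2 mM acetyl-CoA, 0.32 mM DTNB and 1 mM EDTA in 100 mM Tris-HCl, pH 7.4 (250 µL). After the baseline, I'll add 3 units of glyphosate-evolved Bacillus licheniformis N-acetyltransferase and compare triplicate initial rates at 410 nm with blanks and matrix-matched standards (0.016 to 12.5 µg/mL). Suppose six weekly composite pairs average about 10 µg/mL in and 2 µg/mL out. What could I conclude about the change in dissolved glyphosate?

You could conclude that dissolved glyphosate was about 80% lower in the outflow than in the inflow over those six weeks, a fall of roughly 8 µg/mL. Calculate the reduction for each weekly pair and report the mean with a confidence interval, treating the six pairs as your observations and the triplicates as a measure of assay precision.

Both averages lie within your calibration range. They correspond to about 59 and 12 µM, so acetyl-CoA and DTNB are in excess. The baseline accounts for existing colour and thiols, and matrix-matched standards allow for the water's effect on the enzyme.

Glufosinate is worth a moment's thought, since it also has an amino group and DTNB reports CoA released by any acetylation. At a similar concentration, however, it would have to react at an appreciable fraction of glyphosate's rate to matter. This enzyme was evolved for high efficiency on glyphosate and is distinct from the acetyltransferase that confers glufosinate resistance. Glufosinate and ordinary amino acids such as glutamate are very poor substrates at best, so they should add little to an initial rate. Dicamba has no amino group to acetylate.

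The result describes concentration in the water, whether lowered by sorption, breakdown or dilution, and you would need flow volumes to express it as mass removed. As a measure of dissolved glyphosate, the fivefold decrease stands.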